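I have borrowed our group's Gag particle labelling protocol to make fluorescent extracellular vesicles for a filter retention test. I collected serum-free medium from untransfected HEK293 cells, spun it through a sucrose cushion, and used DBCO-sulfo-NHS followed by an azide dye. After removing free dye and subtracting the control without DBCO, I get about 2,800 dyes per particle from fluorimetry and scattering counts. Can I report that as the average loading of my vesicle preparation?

Yes, you can. The average becomes misleading when a preparation contains both Gag virus-like particles and vesicles, and the signal is credited to the Gag particles. Vesicles can carry almost all the dye in such a mixture. Your cells were untransfected, so there are no Gag particles, and the vesicles are the population you meant to measure. There is nothing to apportion between the two.

Finish in the usual way. Check that your fluorescence readings lie within the linear range of standards made in the same buffer. Use particle counts taken after dye removal, since cleanup loses material. For each replicate, divide the control-corrected dye molecules per millilitre by particles per millilitre, and report the mean and its spread. Describe this as average dyes per particle in the vesicle preparation, as individual vesicles will vary.

Record cell density and harvest time, and keep them consistent between batches, because culture history can change how much dye vesicles accept. Then go ahead with the filter test.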